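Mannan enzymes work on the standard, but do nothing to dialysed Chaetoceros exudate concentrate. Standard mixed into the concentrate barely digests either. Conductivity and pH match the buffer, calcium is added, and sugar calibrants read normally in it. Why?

Something large in the concentrate is probably inhibiting your enzymes, since it survives dialysis and also blocks the standard. Your checks rule out salt, pH and the colour reaction. These enzymes can fail completely on diatom exudate until the mannan is enriched by anion exchange, so your result is inconclusive for now.

I'd go straight to a Q column. Load in 20 mM Tris at pH 8, wash with 1.35 M NaCl and elute with 2.5 M, since the mannan tends to bind more tightly than other exudate glycans. Desalt and assay each fraction with and without a spike. Elution varies with strain and resin, so run the standard separately and, on your first run, collect extra salt steps and locate the mannose by acid hydrolysis.

The inhibitor's identity is uncertain. These are the causes I'd consider, likeliest first:

1. Other sulfated polysaccharides are tying up the enzymes. Chaetoceros secretes fucoidan, which concentrates along with any mannan. If inhibition persists after the column, dilute the sample, use five to ten times more enzyme, or try an extra 100 to 300 mM NaCl to weaken the binding, provided the standard still digests at that salt level.
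2. Proteases are destroying the enzymes. Heat the concentrate at 95 °C for 10 minutes and spin it before digestion, which the mannan should tolerate at neutral pH.
3. The polymers are binding your added calcium, leaving too little free. This is plausible if you added only about 1 mM, so try 5 to 10 mM, avoiding phosphate buffer.

If needed, you can separate these in one overnight run. Put the same amount of standard into buffer, untreated concentrate, threefold and tenfold dilutions, heated concentrate, concentrate with extra calcium, and concentrate with extra enzyme. Give each an unspiked partner and a boiled-enzyme blank. Rescue by heating points to a protease or another protein, and rescue by calcium points to sequestration. If only dilution or extra enzyme helps, polymer binding is the best explanation.

Only trust a negative from purified material in which the spike gives roughly 80% or more of its signal in buffer. Even then, a differently sulfated mannan could escape these enzymes.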